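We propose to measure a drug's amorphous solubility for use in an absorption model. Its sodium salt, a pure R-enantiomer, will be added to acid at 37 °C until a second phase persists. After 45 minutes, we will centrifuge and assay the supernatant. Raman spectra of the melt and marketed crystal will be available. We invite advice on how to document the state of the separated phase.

Those references invite a one-band comparison, which would make a single number your proof of identity. A material can change while such a number stays put. Sugar-containing chains, for example, can grow yet leave an ion-exchange column alongside their precursor, because neutral and charged additions offset each other.

Your droplets might similarly become a new polymorph with the melt's band position. Dissolved drug would fall towards that crystal's solubility, and you would give the model too low an amorphous value. How common such overlap is remains unknown.

Matching that band would tell against the marketed crystal alone, even if the particles still looked like droplets. Please specify an independent test of order. Examine wet suspension at intervals, and the pellet at harvest, by second harmonic generation at several polarizations. Add a salt reference so that Raman can identify any residue, and compare spectra throughout, including 2850–3100 cm⁻¹. Accept solubilities only from samples whose separated phase matches the melt everywhere and shows no order.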